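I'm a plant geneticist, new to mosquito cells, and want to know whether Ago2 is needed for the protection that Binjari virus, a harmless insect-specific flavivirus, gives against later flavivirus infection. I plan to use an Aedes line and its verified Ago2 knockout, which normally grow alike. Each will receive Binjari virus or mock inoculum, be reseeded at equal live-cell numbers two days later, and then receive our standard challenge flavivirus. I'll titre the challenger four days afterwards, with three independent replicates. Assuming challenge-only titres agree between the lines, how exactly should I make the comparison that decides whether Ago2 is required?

What is the usual comparison? For each line and replicate, I would subtract the log challenger titre after Binjari from the log titre after mock. That measures protection. Less protection in the knockout would implicate Ago2, and equal protection would suggest it is dispensable.

Could protection look intact even if it needs Ago2? I think so. Binjari is harmless to vertebrates, but mosquito cells may tolerate it partly because RNA interference restrains it. Without Ago2, it could multiply further and stall or kill the cells. A failing culture makes little challenger virus, which would look just like protection.

Does the design exclude that? Matching challenge-only titres remove my worry about baseline susceptibility. But neither they nor the normal growth rates test the knockout with Binjari inside it. Reseeding corrects losses up to day two and leaves four more days for damage to develop. I consider this a substantial risk, though far from certain.

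Could Binjari inflate the titres instead? That is unlikely if you titre on vertebrate cells, where it does not replicate.

So what would I add? I would run parallel Binjari-only and mock wells of both lines, reseeded identically, and count live cells at challenge, midway and at harvest. I would not simply divide titres by those counts, since sick survivors may also yield less virus.

The deciding number is parental protection minus knockout protection, with its confidence interval. This is the genotype by pretreatment interaction on log titres, with replicate as a block. A clearly positive value means Ago2 contributes, and knockout protection near zero supports a requirement. A tight interval around zero, with both lines protected, supports dispensability only if the Binjari-infected knockout stays as healthy as the parent. If it declines, I would call retained protection inconclusive.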